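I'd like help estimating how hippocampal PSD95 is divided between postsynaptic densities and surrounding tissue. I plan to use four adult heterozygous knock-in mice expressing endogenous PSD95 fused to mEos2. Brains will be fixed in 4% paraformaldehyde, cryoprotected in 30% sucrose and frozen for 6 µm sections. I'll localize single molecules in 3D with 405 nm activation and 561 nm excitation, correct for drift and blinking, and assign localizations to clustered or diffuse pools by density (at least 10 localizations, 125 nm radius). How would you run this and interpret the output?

Violet light converts a few mEos2 molecules at a time from green to red, and 561 nm light lets you localize each before it bleaches. After blink correction, counts are roughly proportional to tagged protein. Half the PSD95 is untagged and some mEos2 is never detected, but those losses should affect both pools similarly and largely cancel in a ratio.

Could the tag create the diffuse pool? That worry mainly applies to overexpression, which saturates synaptic binding sites. Your fusion is made from the endogenous locus alongside normal protein, and mEos2's weak self-association would, if anything, favour clustering. Tissue background should be limited by requiring bright, single-molecule events, and a wild-type section gives you its level. I wouldn't expect either effect to change the picture.

Image matched regions, such as CA1 stratum radiatum, at a consistent depth. Keep activation sparse enough that molecules in a synapse don't overlap, and continue until it is exhausted. Correct drift, merge blinks, then cluster, checking nearby thresholds as well. Calculate fractions per mouse and summarize with n = 4.

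Expect dense clusters a few hundred nanometres across, corresponding to postsynaptic densities, amid much sparser localizations. The diffuse pool can still hold a substantial share because it occupies far more volume. Report clustered counts over total counts as your estimate of the postsynaptic fraction, and the remainder as PSD95 outside the densities defined by your threshold.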